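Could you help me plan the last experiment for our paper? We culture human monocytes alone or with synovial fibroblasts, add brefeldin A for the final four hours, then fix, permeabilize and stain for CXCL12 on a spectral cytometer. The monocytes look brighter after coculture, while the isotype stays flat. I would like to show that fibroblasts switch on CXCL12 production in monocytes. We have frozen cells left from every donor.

First test whether the monocytes are simply collecting fibroblast CXCL12. Your stain reads membrane-bound and internal protein together. Anything bound before you added brefeldin A can remain, and it would leave the isotype flat too.

Repeat both culture conditions and halve each harvest. Stain half on ice while intact, then fix and permeabilize. Stain the remainder after permeabilization, with the same clone, concentration and acquisition settings. Subtract each half's own background from its monocyte median. For every donor and condition, take total minus surface and ask whether coculture raises that difference. This is an unvalidated estimate, so also try covering surface epitopes with unlabeled antibody of that clone before the internal stain.

Next, sort monocytes for CXCL12 qPCR, carefully excluding fibroblasts and doublets. You need this because monocytes can also internalize chemokine.

Claim induction if internal protein and transcript both rise. If the gain is mainly on the surface and RNA stays scarce, report probable capture, although a little production remains possible.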